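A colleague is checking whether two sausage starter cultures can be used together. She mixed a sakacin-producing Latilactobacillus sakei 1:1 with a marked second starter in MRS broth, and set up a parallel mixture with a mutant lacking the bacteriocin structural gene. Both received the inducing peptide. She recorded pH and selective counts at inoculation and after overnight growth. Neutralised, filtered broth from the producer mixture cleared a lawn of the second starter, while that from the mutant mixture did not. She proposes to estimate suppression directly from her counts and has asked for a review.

Her proposal is sound. The question to ask of any induced competition is whether the bacteriocin actually reached the medium. With syringacin M, which has no known lysis gene of its own, transcription can soar without any suppression, probably because the protein is retained. In that case, the established mixture should be dried and then regrown before counting.

Her filtrate settles that question. It contained no cells, yet it inhibited the target, and the activity depended on the structural gene. The sakacin is already outside the cells under her assay conditions. Drying would only add an unrelated source of death, so she should finish in the ordinary way.

1. She should convert colony numbers to CFU per mL by dividing by the plated volume in mL and multiplying by the dilution factor.
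2. She should confirm that both mixtures began at similar densities and close to the intended ratio.
3. She should check that producer and mutant reached similar final numbers and that the broths had similar pH, since unequal growth or acidification could also affect the second starter.
4. For each independent pair of cultures, she should compute log10(second starter CFU with mutant / second starter CFU with producer). Zero means no suppression, and 2 means a hundredfold reduction.
5. She should report the mean with a confidence interval. Where the producer mixture yields no target colonies, she should use the detection limit and present that value as a lower bound.

A clearly positive result can be read as sakacin-dependent suppression. A result near zero would mean that the released bacteriocin had little net effect by the time of sampling. Either conclusion applies to induced broth cultures, so she should confirm it in sausage batter before choosing the blend.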